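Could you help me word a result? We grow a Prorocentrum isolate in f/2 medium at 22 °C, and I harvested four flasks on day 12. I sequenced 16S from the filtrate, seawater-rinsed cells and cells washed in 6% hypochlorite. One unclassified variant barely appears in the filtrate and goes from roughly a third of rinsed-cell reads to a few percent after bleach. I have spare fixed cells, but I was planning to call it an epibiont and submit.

Please hold off on "epibiont," because a bacterium living inside the alga can decline just as steeply. Bleach may damage internal DNA, although that has not been demonstrated, or it may remove an extracellular stage that outnumbers the internal one. Either would recur in all four flasks. I would proceed as follows.

1. Give both percentages and write: "The variant is closely associated with the alga, and its location is unresolved. Its depletion is compatible with surface attachment, intracellular residence with an extracellular stage, or loss of internal DNA during treatment."
2. Build a phylogeny to see whether it belongs to an obligately intracellular lineage, and check by 18S sequencing for other possible hosts.
3. Use your fixed cells for fluorescence in situ hybridization with a variant-specific probe and an antisense control. Examine orthogonal confocal views of many cells, since most may be negative.
4. Add other harvest days and, if available, transmission electron microscopy.

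It may still prove to be a surface dweller, so let the images decide the final wording.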